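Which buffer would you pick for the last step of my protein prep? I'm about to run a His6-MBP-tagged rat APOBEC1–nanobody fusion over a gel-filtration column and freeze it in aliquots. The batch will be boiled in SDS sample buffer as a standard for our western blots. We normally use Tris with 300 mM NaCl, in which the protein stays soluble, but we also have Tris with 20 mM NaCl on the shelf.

Salt becomes a concern when a purified fusion like this has to edit RNA without cofactors, since 75 mM NaCl can erase its Sanger-detectable activity. Labs' results differ on that, so an editing experiment would call for checking higher salt alongside a warm, low-salt reaction. Your batch will be denatured for blots and never has to edit anything. High salt is fine for purification and storage anyway, and you know the protein stays soluble in it. Run the column in your usual 300 mM buffer, measure the concentration and freeze the aliquots.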